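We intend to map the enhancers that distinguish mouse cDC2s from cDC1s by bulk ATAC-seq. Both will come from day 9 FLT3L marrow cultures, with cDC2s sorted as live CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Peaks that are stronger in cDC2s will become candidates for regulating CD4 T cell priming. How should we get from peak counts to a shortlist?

Start with the nuclei that supply the reads. Roughly half of this cDC2 gate can consist of CD115+ CX3CR1+ DC-lineage precursors, which express macrophage genes, take up more antigen than cDC2s and prime naive T cells weakly.

Let f be their fraction, P their accessibility at a site, and D the accessibility in cDC2s. Assuming similar fragment yields per cell, the measured signal is:

S = fP + (1 − f)D

The error is therefore S − D = f(P − D). With f near one half, a site open only in precursors would appear as a cDC2 peak at half strength, while a site open only in cDC2s would lose half its signal. Replicates and deeper sequencing preserve this bias. Even knowing f leaves two unknowns, so the practical solution is to bring f close to zero before transposition.

Add CD115 and CX3CR1 to the sort, with fluorescence-minus-one controls, which also reveals f in your own cultures. Collect double-negative cells, dividing them into mature CD83+ and immature CD83− samples if maturity matters. Build your shortlist from peaks enriched in those libraries over cDC1s.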